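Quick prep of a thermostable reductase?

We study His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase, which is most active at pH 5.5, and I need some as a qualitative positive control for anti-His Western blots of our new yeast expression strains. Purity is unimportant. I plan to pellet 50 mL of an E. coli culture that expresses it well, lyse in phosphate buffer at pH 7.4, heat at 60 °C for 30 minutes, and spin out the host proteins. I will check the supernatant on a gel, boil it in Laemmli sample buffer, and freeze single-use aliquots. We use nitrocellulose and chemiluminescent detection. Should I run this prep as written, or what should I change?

The heat step only works if my protein stays soluble while much of the host protein comes down. Sulfolobus acidocaldarius grows at around 75 °C, so half an hour at 60 °C is a mild challenge for one of its enzymes. Some could be trapped in the precipitate, but a well-expressing 50 mL culture should provide far more than I need when a blot takes only nanograms.

Does the pH mismatch matter? The optimum of 5.5 describes catalysis and does not imply that the protein falls apart at 7.4. Phosphate also holds its pH well on warming. Even if the enzyme lost its flavin or all its activity, I am about to denature it anyway, and the antibody only needs the histidines attached to a chain of the right size.

This reductase works on lipid substrates, so a portion might pellet with membranes. That would again cost only yield, and my planned gel will show whether a band of the expected size remains in the supernatant. Host proteases could clip the tag during warming, but many will be inactivated, and it would take nearly complete clipping to spoil a qualitative control. Boiling in sample buffer and freezing single-use aliquots should deal with later degradation.

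Surviving E. coli proteins will sit in their own lane, where a faint extra band would not confuse my reading of the yeast samples. Any remaining flavin is irrelevant to chemiluminescence on nitrocellulose. I am only asking this lane to show that transfer and anti-His detection worked, and a crude prep can do that.

I'll run the prep as written. I am confident it will give me plenty of usable positive control.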